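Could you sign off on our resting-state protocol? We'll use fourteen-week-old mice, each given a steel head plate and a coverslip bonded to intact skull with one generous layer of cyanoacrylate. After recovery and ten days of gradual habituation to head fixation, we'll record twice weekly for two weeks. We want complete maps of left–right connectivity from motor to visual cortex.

Most reviewers would ask about restraint stress, but your gradual habituation addresses that. I am more concerned that you need an unbroken view through something whose hardening you can't control. A coating that sets unprompted can trap air before you reach it, and may acquire drying marks when it is already too stiff to rework.

In your windows, that could leave blind patches in the cyanoacrylate. Each also invalidates the correlation for the matching spot opposite, so you could lose up to twice the obscured area from maps that are meant to be complete.

I would change to NOA61, an optical adhesive that remains workable until exposed to UV. Let the head plate glue dry for ten minutes, put a little NOA61 centrally on untreated bone, lower the glass, and fill from the sides. Remove all bubbles under magnification, shield the eyes, and cure until solid, usually two to five minutes at 310–330 nm.

The advantage isn't seen in every lab, so check your first windows before committing the cohort. Measure the fraction blacked out in speckle maps on the day of surgery and each week afterward.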